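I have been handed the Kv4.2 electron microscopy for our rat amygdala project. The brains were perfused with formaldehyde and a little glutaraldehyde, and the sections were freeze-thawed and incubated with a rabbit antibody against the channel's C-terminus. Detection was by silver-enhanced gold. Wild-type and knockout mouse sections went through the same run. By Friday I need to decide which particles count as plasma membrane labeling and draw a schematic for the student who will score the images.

Most people would start by finding the immunogen on a topology diagram and expecting gold on that side. The C-terminus of Kv4.2 is intracellular, so that would put my particles along the inner edge of the membrane.

Is there a reason to distrust that here? I remember that it fails for monoclonal K57/1, which was raised against the extracellular S1–S2 loop but specifically labels the cytoplasmic side in aldehyde-fixed rodent brain. The evidence is limited and the cause unknown, but with that clone a rule drawn from the diagram could discard most of the real signal.

My antibody is against the C-terminus, though. No extracellular loop is involved, and C-terminal Kv4.2 labeling in this kind of tissue lies on the cytoplasmic side, just as predicted. The usual reading holds, and I have no reason to add replicas or a peroxidase series.

This is what I will do.

1. I will compare the wild-type and knockout sections as a routine specificity check. Membrane labeling should disappear in the knockout.
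2. I will sample at a consistent depth near the section surface, where the reagents have penetrated, and choose membranes cut cleanly across.
3. I will fix a distance cutoff before scoring starts, allowing for the few tens of nanometers that the antibodies can span.
4. The student will measure from each particle's center to the membrane and count those within the cutoff. Most should be on the inner side, although an occasional grain will overlap the membrane.
5. We will tally deeper particles separately as intracellular labeling and keep somata, dendrites and spines in separate columns.

The schematic will show the C-terminus in the cytoplasm with the gold beside it. I can draw that this afternoon.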